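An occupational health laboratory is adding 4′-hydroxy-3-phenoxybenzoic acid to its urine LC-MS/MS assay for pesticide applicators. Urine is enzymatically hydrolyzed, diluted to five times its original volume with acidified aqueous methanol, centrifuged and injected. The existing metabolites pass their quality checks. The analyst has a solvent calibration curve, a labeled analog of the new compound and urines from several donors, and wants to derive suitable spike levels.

Peak areas in this assay arise from the concentration in urine, the dilution and the efficiency of ionization. For urine concentration C, dilution factor D and solvent response slope k, the area is A = kCRM/D. Here R is the fraction surviving preparation and M is the matrix factor.

R can be unexpectedly small when this phenolic acid is extracted on Oasis HLB with an acidic wash and ethyl acetate elution. In that setting, sorbents should be compared before spikes are chosen. This laboratory, however, dilutes the urine and injects it. There is no extraction sorbent to lose the compound on, so there are none to compare. Taking R as approximately one gives A = kCM/D, and ordinary validation can proceed.

1. Find the lowest solvent concentration, L, that gives a reliably quantifiable peak. Its area is kL.

2. Spike prepared urines, including both dilute and concentrated specimens. Subtract each unspiked area and divide by the area of an equally concentrated solvent standard. This gives M for each urine.

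3. Set kCM/D equal to kL and solve to obtain C = DL/M. With fivefold dilution, the estimated quantification limit is 5L/M. Use the smallest M so that the estimate covers difficult specimens. If suppression halved the signal, for example, the limit would be 10L.

4. Add a fixed amount of labeled analog to all samples and calibrators before preparation. Calibrate on the analyte-to-label area ratio, in which shared suppression and volume errors largely cancel.

5. Place the low control at about three times the estimated limit, with further controls in the middle and upper parts of the expected range.

6. Run replicates on several days to confirm accuracy and precision, since urine background may raise the practical limit.

If that limit covers the concentrations expected in applicators, the laboratory can add the metabolite with its current preparation.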